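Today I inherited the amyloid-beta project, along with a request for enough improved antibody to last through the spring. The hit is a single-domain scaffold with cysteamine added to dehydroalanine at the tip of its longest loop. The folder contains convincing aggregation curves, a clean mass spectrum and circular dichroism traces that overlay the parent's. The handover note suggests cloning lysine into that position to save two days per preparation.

Lysine looks right on paper, but what is actually in the active tube? The alpha carbon lost its stereochemistry at the dehydroalanine stage, so I have D and L adducts together. Cloning would give me only L. The reactions might also have nudged the loop into another conformation. I cannot tell whether either matters, and those spectra would miss both.

I should therefore expect to lose the improvement with lysine, perhaps along with some original activity. There is too little evidence to put odds on that, so the clone is still worth testing.

I will dilute four samples in parallel: parent, adduct, lysine mutant and mutant carried through both reactions. If treatment alone helps, the fourth should show it. Unseeded fits will give me the combined nucleation and elongation terms, and about 30% seeds will separate out elongation. The mutant must match on both dose response and affected steps before I switch.

For now, I am ordering reagents and growing the cysteine precursor. Each batch gets an aggregation assay, since LC-MS cannot report the epimer ratio from mass.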